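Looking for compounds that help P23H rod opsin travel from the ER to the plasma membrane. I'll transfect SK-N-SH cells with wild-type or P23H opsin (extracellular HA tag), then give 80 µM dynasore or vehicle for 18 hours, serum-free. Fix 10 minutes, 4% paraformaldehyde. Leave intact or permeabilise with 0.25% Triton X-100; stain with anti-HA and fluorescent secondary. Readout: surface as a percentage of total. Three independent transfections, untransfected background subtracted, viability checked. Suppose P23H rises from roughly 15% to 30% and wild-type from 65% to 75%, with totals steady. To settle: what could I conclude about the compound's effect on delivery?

Surface opsin at 18 hours reflects the balance between arrival and removal. Dynasore inhibits dynamin, which much endocytosis requires, so opsin that reaches the membrane at an unchanged rate could simply stay longer.

The effect needed is modest. In a rough steady-state model, the surface level equals delivery rate multiplied by residence time, so halving internalisation could take P23H from 15% to 30%. That is quite plausible at 80 µM in serum-free medium, where dynasore is not sequestered by serum proteins. The smaller wild-type rise does not establish mutant-specific rescue, because wild type starts nearer the ceiling and may turn over more slowly. Steady totals argue against altered abundance, but cannot distinguish the two routes of redistribution.

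The supportable conclusion is that dynasore increases the surface fraction of both opsins. Slower internalisation is the likeliest explanation, and improved ER-to-membrane delivery has not been shown. To separate them, label surface HA in the cold, rewarm and measure uptake with and without drug. Then block existing surface HA with unlabelled antibody and measure the initial appearance of new epitopes over short intervals. Faster arrival, together with increased Endo H resistance of P23H, would support improved ER export.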